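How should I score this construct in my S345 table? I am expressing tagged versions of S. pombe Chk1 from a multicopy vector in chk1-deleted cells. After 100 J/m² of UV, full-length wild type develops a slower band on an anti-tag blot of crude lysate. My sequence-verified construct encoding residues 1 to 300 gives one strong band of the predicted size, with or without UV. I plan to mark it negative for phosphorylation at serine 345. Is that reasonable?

Mark it negative. Your protein ends at residue 300, so it has no serine 345 to phosphorylate.

A single band would deserve more suspicion in a mutant that retained the site. With multicopy expression, the phosphorylated share can be too small to show as a shift, however good the neighboring wild-type lane looks. You would then need to immunoprecipitate from about 10 mg of protein and probe for both phospho-S345 and the tag. For your truncation, there is no faint S345 signal for that procedure to uncover, so it would spend extract and antibody without changing the answer.

You have already verified the sequence and seen a product of the expected size. Go ahead and enter "no," with a footnote such as "S345 is deleted in this construct, and no UV-induced shift was observed." That keeps readers from thinking that an available site was left unmodified.

Keep the claim to that residue. Phosphorylation does not always alter mobility, so your blot leaves open whether the fragment is modified elsewhere.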